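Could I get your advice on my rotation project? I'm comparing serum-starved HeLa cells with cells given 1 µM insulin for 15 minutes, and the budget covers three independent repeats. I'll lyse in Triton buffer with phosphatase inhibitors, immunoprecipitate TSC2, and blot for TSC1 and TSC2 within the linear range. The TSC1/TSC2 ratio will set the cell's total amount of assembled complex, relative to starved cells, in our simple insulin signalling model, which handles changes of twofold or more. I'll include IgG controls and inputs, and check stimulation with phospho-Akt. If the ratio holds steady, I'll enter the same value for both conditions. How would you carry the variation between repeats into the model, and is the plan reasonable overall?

Your plan suits a model that only needs to resolve twofold changes, and I would expect the ratio to stay roughly steady. Over 15 minutes, insulin mainly changes the phosphorylation and location of the TSC complex, with little need for it to come apart.

Triton dissolves membranes and so erases information about location, but your parameter is total assembled complex, and the TSC1–TSC2 interaction generally survives mild detergent. Some material could remain in the pellet, although a shift large enough to matter should show in your inputs. Those also tell you whether TSC2 abundance is constant, which is what allows TSC1 per TSC2 to stand for the total. Phosphorylation could alter antibody capture, but dividing by recovered TSC2 largely corrects for that. At 1 µM, insulin also activates IGF1 receptors, which feed into the same Akt pathway and should not distort this measurement.

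For each repeat, divide the insulin ratio by its paired starved ratio and take log2. Calculate the mean and standard deviation of those three values. The 95% confidence interval is the mean plus or minus 4.30 times the standard deviation divided by √3. With a mean near zero, a standard deviation below about 0.4 keeps that interval within twofold in either direction. Blots can be noisier than that, so a wider interval is possible and would leave a twofold change unresolved.

Go ahead as designed. Fix the starved value at one, and run the model at the back-transformed mean and both interval limits to see whether its conclusions change. If the interval lies between 0.5 and 2, entering the same value for both conditions is justified, with insulin's inhibition of the complex represented in the model's activity term.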